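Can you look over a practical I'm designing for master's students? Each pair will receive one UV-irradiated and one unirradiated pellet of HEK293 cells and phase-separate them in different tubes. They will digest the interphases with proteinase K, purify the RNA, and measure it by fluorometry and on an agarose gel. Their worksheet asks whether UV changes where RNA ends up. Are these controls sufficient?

They are. Your students will be measuring RNA and drawing a conclusion about RNA, which is a proper use of a separately extracted control.

I would ask for more if the worksheet had them identify a protein as an RNA binder. Irradiation raises the interphase level of some proteins that have no detectable RNA attached, so such a claim calls for purified complexes and an RNase-dependent gel shift. No individual protein is being judged in your class.

Prepare pellets with equal cell numbers. Have each pair use identical reagent volumes and the same number of extractions for both tubes, saving the aqueous phases as they go. After proteinase K digestion, they should purify RNA from both fractions, treat it with DNase, and elute in equal volumes. Ask them to calculate the percentage of recovered RNA found in the interphase and to load equal volumes on the gel, since loading equal masses would hide the difference.

They should expect a larger interphase share after irradiation. Run the practical with the two pellets you planned.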